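Dear colleague,

A crawling nematode bends in two ways, with a steady wave and with turns. As one strengthens, the other tends to weaken, so total bending can stay level through a real change of gait. Any sum can conceal what its parts are doing if they move oppositely. That brings me to your project.

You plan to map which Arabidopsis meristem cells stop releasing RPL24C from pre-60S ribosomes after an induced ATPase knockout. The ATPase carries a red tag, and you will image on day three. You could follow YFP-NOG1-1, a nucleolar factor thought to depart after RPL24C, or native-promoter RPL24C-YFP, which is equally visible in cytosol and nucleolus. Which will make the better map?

Think of bound and free RPL24C as the wave and the turns, and cytosolic fluorescence as total bending. The bound pool can swell without brightening the cell. The worm cannot tell us the net direction, but in these roots the signal goes down, although yeast and human cells show a rise. The reason is unknown. You would map blocked cells as unaffected.

Take YFP-NOG1-1, whose nearly empty cytosol makes trapping visible. Identify knockout cells by loss of red signal, and score their gain in background-subtracted cytosolic YFP over controls imaged identically. Before trusting the map, isolate cytosolic 60S particles from callus six days after induction and check by mass spectrometry that they retain RPL24C.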